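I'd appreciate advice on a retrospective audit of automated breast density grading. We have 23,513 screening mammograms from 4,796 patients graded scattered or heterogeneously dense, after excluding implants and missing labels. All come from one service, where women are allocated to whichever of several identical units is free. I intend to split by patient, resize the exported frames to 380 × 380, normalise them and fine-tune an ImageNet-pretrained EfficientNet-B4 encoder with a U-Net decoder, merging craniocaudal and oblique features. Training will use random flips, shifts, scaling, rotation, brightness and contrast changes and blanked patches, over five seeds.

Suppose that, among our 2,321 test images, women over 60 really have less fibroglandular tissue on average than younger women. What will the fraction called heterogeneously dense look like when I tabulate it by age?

Your exported frames carry more than breast tissue, including view labels, paddle edges and pectoral muscle, and the network could learn from any of them. To erase or reverse an age trend, though, such features would have to predict the grade well enough to displace the tissue signal. With one service, identical units and allocation by availability, machine signatures should be unrelated to age or density. Breast size and positioning do vary with age, but fibroglandular tissue is a large, conspicuous feature and the more direct predictor.

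Resizing to 380 × 380 removes fine strands while preserving the broad dense regions that drive grading. Normalisation and brightness or contrast changes disturb absolute intensity, but at ordinary strengths leave gland distinguishable from fat. Flips and modest geometric changes preserve its proportion, and blanked patches hide it only during training. These steps may cost you some borderline calls, with little reason to favour an age group.

Those errors would narrow the gap somewhat. As a rough illustration, 85% sensitivity and specificity in both groups would turn true fractions of 55% and 35% into about 54% and 40%. Erasing the gap that way would take near-chance performance.

You should therefore see a lower fraction called heterogeneously dense in women over 60, reflecting their real tissue difference. Tabulate the radiologists' grades alongside, counting by woman, and describe the result as applying to the two middle density categories, since fatty and extremely dense breasts are absent.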